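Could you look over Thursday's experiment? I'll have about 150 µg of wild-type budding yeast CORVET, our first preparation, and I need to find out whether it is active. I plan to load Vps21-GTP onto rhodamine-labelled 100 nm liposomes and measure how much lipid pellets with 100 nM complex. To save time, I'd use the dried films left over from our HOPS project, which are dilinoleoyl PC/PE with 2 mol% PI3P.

Make new films, because yours can make active CORVET look inactive. Unlike HOPS, it needs high PI3P, and even then plain PC/PE fails.

Use, in mol%, 10 PI3P, 18 soy PI, 8 ergosterol, 1 dipalmitoyl CDP-diacylglycerol, 1 fluorescent PE, and dilinoleoyl PC (37.6), PE (18), PS (4.4) and PA (2). This works, although it is unsettled whether PI3P itself matters or just strong negative charge on loosely packed lipids.

Include buffer-only and Vps21-free tubes, and judge your preparation by the signal above both on this full mixture.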